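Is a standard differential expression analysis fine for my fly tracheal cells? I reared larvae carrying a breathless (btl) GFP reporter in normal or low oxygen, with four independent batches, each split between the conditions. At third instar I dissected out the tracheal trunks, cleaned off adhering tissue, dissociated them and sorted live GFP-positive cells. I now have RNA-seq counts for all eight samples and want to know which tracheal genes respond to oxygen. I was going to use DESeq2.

Your cells came from cleaned, dissected trunks, so their identity was settled by anatomy before they reached the sorter. The standard analysis is appropriate.

Sorting on btl causes trouble when the input is dissociated whole embryos. There the reporter also lights up midline, amnioserosa, lateral ectoderm and endoderm, and all sufficiently bright cells land in the same tube. Even a midline control cannot make that profile tracheal. In your preparation, the nervous system, epidermis and gut stayed in the dissecting dish, and the amnioserosa disappeared during embryogenesis. You need no second label or subtraction.

Go ahead as follows.

1. Check sequencing depth and mapping rates for each library, as you would in any experiment.
2. Load the raw gene counts with a sample table giving batch and oxygen condition as factors. Set normal oxygen as the reference level.
3. Remove barely detected genes, for example by keeping those with at least 10 counts in at least four samples.
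4. Plot principal components of variance-stabilised counts to look for swapped samples or failed libraries. Keep the untransformed counts for testing.
5. Run DESeq2 with the design `~ batch + oxygen`. This accounts for the pairing within batches, and the program handles library size normalisation itself.
6. Extract the contrast of low against normal oxygen, using a threshold chosen beforehand, such as an adjusted p-value below 0.05. Shrink the log2 fold changes before ranking, so that noisy, weakly expressed genes do not dominate.
7. Confirm the hits you intend to pursue by qPCR on fresh preparations.

Describe both the dissection and the gates in your methods, and report the result as the oxygen response of cells from larval tracheal trunks.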